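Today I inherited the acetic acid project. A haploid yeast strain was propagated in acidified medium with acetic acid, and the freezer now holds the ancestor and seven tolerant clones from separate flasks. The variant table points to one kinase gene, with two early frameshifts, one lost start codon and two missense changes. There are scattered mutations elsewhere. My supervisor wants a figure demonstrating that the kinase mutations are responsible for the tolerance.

The figure has to show what these particular changes do. I am tempted to read the table as "kinase gone" and replace the gene with a cassette, but I do not know that any allele is a true null. If tolerance needs some remaining or altered activity, the deletion could grow worse than the ancestor, and I would abandon a correct candidate. Deletions often do agree, and the evidence for reversals is too thin to give me odds. My own plates will have to decide.

First I will choose the start loss, one frameshift and one missense change. Each goes into the ancestor's own copy of the gene, nucleotide for nucleotide, with the promoter and remaining coding sequence untouched. If I need a marker, the wild-type control gets an identical insertion. Should time run short, these are the strains I finish.

Next I will spot tenfold dilutions of the ancestor, each rebuilt strain and its evolved counterpart together, plus a deletion if available. I need unstressed plates and the actual selection recipe, at the same acid concentration and pH. Sorbic acid or a stress reporter will not do, because the deletion could resemble my alleles there and still go the other way on acetic acid.

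If a rebuilt strain grows like its evolved counterpart, I can write "sufficient." I can write "equivalent to deletion" only if it also matches the deletion under selection.

Meanwhile I will backcross the evolved clones. Two tolerant spores per tetrad would indicate one locus. I will sequence about twenty tolerant spore clones as one pool and twenty sensitive ones as another. The cause, and anything tightly linked, should approach 100% and 0% of reads, with unlinked passengers around 50%. I will score the heterozygous diploid too, although recessiveness would not prove a null. If my reconstructions give only partial tolerance, this cross is where I will look for the rest.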